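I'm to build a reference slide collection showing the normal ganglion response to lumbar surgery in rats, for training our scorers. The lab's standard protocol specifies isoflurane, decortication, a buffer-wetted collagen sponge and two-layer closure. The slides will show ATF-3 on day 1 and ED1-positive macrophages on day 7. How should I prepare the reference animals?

That protocol would build a foreign material into my definition of normal. A reference with activity of its own makes everything scored against it look smaller. I recall that empty-vector cells set too high a zero for variants of the methylating enzyme EZH2, possibly because a related enzyme compensates.

Here the sponge would lift the zero, and scorers would learn to dismiss implant responses as surgical.

Even drug-free, soaked collagen can draw macrophages to ganglia and nerves it probably never meets. ATF-3 staining wouldn't certify the slides, since surgery alone can give as much with fewer macrophages. I'll make the reference from rats given the full exposure and no sponge, and prepare a separately labelled buffer-sponge set, recording ED1-positive cells per area for both.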